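A label earns the name "specific" among the things it was tested on. Search more widely and it may collect others too.

The standard PCR for typing Listeria infers surface type from marker genes. Some strains have gained or lost those genes while keeping their surfaces, and are wrongly counted as serotype 1/2b. Repeating the PCR repeats the mistake.

Likewise, a pair of surface markers isolates glial progenitors, the precursors of neural support cells, from spinal cord. In embryonic rat dorsal forebrain it yields mostly neurons, although the sorter reports excellent purity. Neither test can expose its own impostors.

Exercise.

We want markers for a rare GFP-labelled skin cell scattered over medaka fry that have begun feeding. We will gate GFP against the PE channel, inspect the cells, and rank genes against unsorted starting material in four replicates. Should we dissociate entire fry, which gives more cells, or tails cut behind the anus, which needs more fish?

Solution. With entire fry, one signal must reject every other cell in the body, and any that share it will lend their properties to the target. Fluorescence corresponds to the PCR bands, and digestive cells to the mistyped strains. Unlike the neurons, they needn't be numerous. A contaminant supplying 5% of sorted RNA and 0.2% of reference RNA can show nearly 25-fold enrichment of its abundant, exclusive transcripts, which would pass for skin markers.

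In sorts from whole zebrafish larvae, pancreatic enzymes can outrank both true markers and stress genes despite this gating and microscopy, probably through co-sorting. In medaka that is only a suspicion, which qPCR for trypsin, elastase and chymotrypsinogen on a pilot whole-fry sort would test. Choose tails, which leave the pancreas behind. Then search at least as far down the ranking as known markers lie, and confirm candidates by in situ hybridization in intact fry.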